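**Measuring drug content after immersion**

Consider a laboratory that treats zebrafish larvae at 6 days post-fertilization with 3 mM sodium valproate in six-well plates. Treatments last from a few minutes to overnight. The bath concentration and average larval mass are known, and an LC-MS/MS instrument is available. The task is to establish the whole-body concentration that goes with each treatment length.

Sample across the whole exposure, allowing for a rise followed by a fall. The familiar model, C(t) = Css × (1 − exp(−kt)), assumes fixed uptake and elimination rate constants. Neither need stay fixed in a larva with a functioning liver and kidneys. For valproate, plan on about 1 : 3 : 1 at 5 min, 1 h and 18 h, at only 1–3% of a millimolar bath. Assuming steady accumulation toward the bath can overstate the overnight level more than tenfold.

1. Collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Pool at least six larvae per sample, and repeat on three days.
2. Wash every pool identically, for example for 15 seconds in 1% bovine serum albumin. Include a dip-and-wash control, since carryover of 1% of larval volume can match the signal.
3. Calibrate in larval matrix for tissue levels of 0.1–10% of the bath, here 3–300 µM. Extract concentration equals tissue concentration × pooled mass / extract volume.
4. Convert with µM = (ng/g) / molecular weight, taking density as 1 g/mL. Fit a plateau only if one appears.
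5. If levels drop, assay the final bath and its pH, score larval health, and look for metabolites. Metabolism is an unproven explanation, and toxicity may contribute.
6. Measure drug effects at matching times, because they can persist as levels fall.

The evidence for this pattern is narrow and results vary among laboratories, so confirm it with a pilot. Pilot other doses, ages, media and compounds too. Weaker baths may give higher fractional uptake, and lipophilic compounds need calibration extending beyond 100% of the bath. Whole-body values do not establish brain exposure.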